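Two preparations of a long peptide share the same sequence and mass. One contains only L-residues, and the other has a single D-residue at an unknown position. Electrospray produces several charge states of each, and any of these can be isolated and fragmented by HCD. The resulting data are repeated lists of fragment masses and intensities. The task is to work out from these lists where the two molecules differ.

Choose the precursor charge by testing a known central epimer, and favour 4+ for a scarce lipidated peptide of about thirty residues.

The reasoning starts from competition between cleavages. Inversion changes no masses, but can change a nearby bond's share of the fragmentation. Estimate each share as I = fragment intensity / sum of matched b and y intensities, keeping charges separate. Then ΔI = I(sample) − I(all-L) isolates the change. Average about twenty spectra each, starting at 20% normalised collision energy, and t-test each y²⁺ difference.

The enhanced cleavage tends to lie one or two bonds C-terminal to the D-residue. Since y(n) forms after residue N − n in an N-residue chain, the strongest significant gain implies N − n or N − n − 1. Report about three residues.

Nothing in this argument guarantees a gain at every charge. Despite its less mobile protons, 3+ can yield a full ladder without revealing the site, for unknown reasons. Support comes from one peptide, and only central sites, so confirm synthetically and treat flat profiles as inconclusive.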